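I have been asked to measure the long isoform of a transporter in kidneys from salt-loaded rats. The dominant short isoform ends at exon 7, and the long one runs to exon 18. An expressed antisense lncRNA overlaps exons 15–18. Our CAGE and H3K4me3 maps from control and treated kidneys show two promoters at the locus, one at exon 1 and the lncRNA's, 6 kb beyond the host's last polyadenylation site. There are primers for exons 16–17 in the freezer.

I would normally use distal junction primers, which mislead when an antisense promoter inside the gene also fires forward. The resulting sense RNA splices onto the remaining exons and mimics the long isoform, as at Trdn in mouse heart. My forward primer would then have to sit upstream of that promoter.

Here, though, the lncRNA starts beyond the gene's end, so a sense partner would have no host exons to join. The antisense RNA itself lacks the host's splice junctions. I will use the exon 16–17 pair, check its efficiency and normalize as usual.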